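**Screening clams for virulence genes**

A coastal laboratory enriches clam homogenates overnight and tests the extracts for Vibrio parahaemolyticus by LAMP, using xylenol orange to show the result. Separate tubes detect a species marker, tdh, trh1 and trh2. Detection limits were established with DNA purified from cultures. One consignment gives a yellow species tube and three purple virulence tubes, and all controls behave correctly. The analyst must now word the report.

The detection limits came from purified DNA, so they do not show how each primer set behaves in clam extract. Xylenol orange turns yellow only when the pH falls from about 8.5 to below 6.7. A reaction weakened by the extract can make product and stop short of that point. This may affect just one primer set, leaving the species tube and strong controls looking perfect.

The analyst should retest the three purple targets by qPCR or buffered LAMP. Until then, the correct wording is "not detected by colour, unconfirmed".

To learn which targets need this routinely, spike replicate portions of target-free clams with tenfold dilutions from 1 to 10,000 CFU, and enrich and extract as usual. Record each target's colour, run those reactions on a gel away from the setup area, and test the same extracts by qPCR. A ladder from a purple tube indicates failed readout, whereas detection by qPCR alone suggests poorer amplification. Targets with a worse limit by colour continue to need confirmation. Those that match qPCR do not.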